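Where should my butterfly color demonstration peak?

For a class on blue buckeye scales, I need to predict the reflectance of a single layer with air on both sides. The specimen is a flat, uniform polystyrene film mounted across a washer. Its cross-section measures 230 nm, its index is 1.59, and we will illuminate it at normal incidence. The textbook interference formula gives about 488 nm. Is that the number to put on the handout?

Yes. With m = 1, λ = 2nd/(m + ½) = 2 × 1.59 × 230/1.5, or about 488 nm.

An adjustment comes up with real butterfly laminae, whose features can lie 40–80 nm redward of predictions from sections, as if they were 20–25 nm thicker. Tilt and coating do not explain that, and reports vary between labs, so check with paired sections and spectra if you ever add real scales.

Your specimen is uniform polystyrene of known index, which the ordinary equation describes well. Print 488 nm without any shift.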